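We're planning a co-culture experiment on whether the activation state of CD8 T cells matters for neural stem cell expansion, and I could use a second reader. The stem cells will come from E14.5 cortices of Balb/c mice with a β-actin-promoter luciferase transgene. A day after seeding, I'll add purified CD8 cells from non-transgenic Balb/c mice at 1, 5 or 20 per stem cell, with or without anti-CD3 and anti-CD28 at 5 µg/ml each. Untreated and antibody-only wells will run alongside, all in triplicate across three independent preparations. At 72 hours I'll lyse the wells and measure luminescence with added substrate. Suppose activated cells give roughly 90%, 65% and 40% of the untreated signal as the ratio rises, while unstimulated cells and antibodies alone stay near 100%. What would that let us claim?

If this result misled me despite clean controls, where would the fault be? Only the stem cells carry luciferase, so T cells cannot add signal, and lysis into a standard reagent containing ATP removes dependence on cellular energy. The controls cannot show whether cytokines lower luciferase per cell. But explaining the whole result would require a 60% fall in output from a broadly constitutive promoter. I could believe a modest shift, while fewer cells is the likelier explanation for one so large.

Could activated cells at 20 per stem cell exhaust the medium? Unstimulated cells consume much less, so they would not reveal that. It could contribute at the highest ratio, depending on density, but is less persuasive for a 35% fall at five per cell. It would also still be an activation-dependent reduction in expansion.

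I would claim that activated CD8 cells reduce net neural stem cell expansion in a dose-dependent way, by about 60% in reporter signal at the highest ratio, whereas unstimulated cells and antibodies alone do not. I would leave open whether this reflects slower division, death or differentiation, and whether it requires contact. EdU labelling and a death stain in CD45-negative cells would begin to separate those possibilities.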